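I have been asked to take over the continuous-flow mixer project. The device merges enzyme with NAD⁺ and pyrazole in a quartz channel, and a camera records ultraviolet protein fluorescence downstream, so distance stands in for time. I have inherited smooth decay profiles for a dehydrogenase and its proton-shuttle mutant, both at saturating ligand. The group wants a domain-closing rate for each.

Converting distance to time won't tell me which step I am timing. Pyrazole loses a proton after binding, and a damaged shuttle could make that first-order step limiting however much I pump in. I need profiles with trifluoroethanol, which makes no adduct, and caprate, which needs no deprotonation, varying cofactor and trap for both proteins. Provided closure comes first, its constants must be common to all three. If the plateaus differ, I'll fit the fastest trap's profiles globally and label the result an estimate, because that trap could still contribute some delay.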